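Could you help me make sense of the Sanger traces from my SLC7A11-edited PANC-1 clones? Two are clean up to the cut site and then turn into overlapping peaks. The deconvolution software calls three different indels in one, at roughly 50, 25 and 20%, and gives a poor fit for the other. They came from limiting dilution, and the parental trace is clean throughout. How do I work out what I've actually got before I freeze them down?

You probably have real edits. PANC-1 is hypertriploid, so 50, 25 and 20% fits four copies, two sharing an indel, although a mixed clone can look identical. The poor fit suggests a large or complex indel, or mixed cells.

Freeze provisional vials now, then check both clones:

- Sequence the amplicons by Illumina or nanopore, looking for wild-type and in-frame alleles. Alternatively, clone the products and Sanger sequence about 20 colonies.
- Run a 1 to 2 kb PCR across the cut to catch larger deletions.
- Subclone if mixing remains possible. A true clone's daughters retain the same alleles and ratios.
- Confirm loss with a knockout-validated antibody or cystine uptake assay.

Keep 50 µM 2-mercaptoethanol in the medium, since true knockouts usually die without it and unedited cells can take over.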